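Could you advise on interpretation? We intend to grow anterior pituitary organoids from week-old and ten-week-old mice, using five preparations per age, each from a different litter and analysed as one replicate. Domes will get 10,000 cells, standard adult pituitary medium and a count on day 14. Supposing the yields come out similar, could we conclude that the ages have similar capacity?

People will first suspect pseudoreplication, but your separate litters answer that. The harder issue is that one group's preferred conditions serve as the test for both, which can conceal what the other can do. Biochemists meet this when a sugar-based energy source looks poor in desalted yeast extract yet excels in crude extract, probably because desalting strips out helpers it needs.

Your adult medium is like that desalted extract, and a tie would undersell the pups. Its rich factor mixture suppresses neonatal organoid formation, pushing the result toward no difference. You could claim only similar yields in that medium.

To address capacity, also grow part of every preparation in base with just RSPO1, EGF, p38 inhibitor and cholera toxin at your current doses. Expect far more neonatal organoids and about the same number from adults. Test the age-by-medium interaction, allowing for shared preparations, and lead with the reduced-medium comparison.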